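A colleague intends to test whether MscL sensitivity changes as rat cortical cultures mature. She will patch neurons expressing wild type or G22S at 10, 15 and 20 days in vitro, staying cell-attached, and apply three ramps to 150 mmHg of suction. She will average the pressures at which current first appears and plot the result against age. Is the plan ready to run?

The averaging needs to change, because it mixes two responses. Small, bursting partial currents have almost identical thresholds in both variants. Large, cleaner full currents, which close abruptly on release, need about 50 mmHg less suction in G22S. Pooling can bury that gap, and any change in the mixture with age could pass for changing sensitivity. Anecdotally, full responses often arrive only in later cycles, so three ramps might miss them. She should record and keep later sweeps, sort them by shape, and compare full thresholds at each age, allowing for fewer usable cells.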